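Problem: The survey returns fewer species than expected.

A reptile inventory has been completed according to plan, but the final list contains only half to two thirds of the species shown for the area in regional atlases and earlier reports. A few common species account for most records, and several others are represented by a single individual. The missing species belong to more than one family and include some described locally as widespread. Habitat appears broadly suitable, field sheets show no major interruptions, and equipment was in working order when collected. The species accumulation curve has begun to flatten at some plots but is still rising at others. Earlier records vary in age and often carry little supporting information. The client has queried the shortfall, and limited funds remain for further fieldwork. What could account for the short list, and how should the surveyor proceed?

Incomplete sampling is the likeliest cause, given the singletons and rising curves. The benchmark is probably inflated too, because atlases pool decades of records across many habitats. Season, weather or methods may also have missed certain groups. Real losses can't yet be inferred.

Before spending anything, estimate richness with Chao2 and trim the expected list to recent, reliable records from matching habitat. An estimate well above the observed count indicates undersampling, while missing species that share a habit, such as burrowing, indicate a method gap.

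Put the remaining funds into one visit in peak season at plots with rising curves, adding methods suited to the likeliest absentees, such as night searches or refuges laid weeks ahead. Give the client a list of confirmed, likely and unlikely species, explaining that undetected doesn't mean absent.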